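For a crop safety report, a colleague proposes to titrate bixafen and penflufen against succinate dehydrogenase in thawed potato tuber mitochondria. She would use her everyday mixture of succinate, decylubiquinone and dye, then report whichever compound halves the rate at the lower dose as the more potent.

Compare inhibition with and without 80 µM decylubiquinone before ranking anything. This quinone changes bixafen's measured potency in freeze-thawed HEK293 cells and honeybee mitochondria, and if potato shares that behavior, her winner could depend on the mixture.

She should follow succinate-driven cytochrome c reduction, which needs no added quinone, near half inhibition, using replicates, solvent controls and malonate blanks. That reaction includes complex III, so she should also test for inhibition with glycerol-3-phosphate replacing succinate. If percent inhibition holds steady, quinone is acceptable in that assay. If it moves, she should omit quinone or print its concentration beside each potency.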